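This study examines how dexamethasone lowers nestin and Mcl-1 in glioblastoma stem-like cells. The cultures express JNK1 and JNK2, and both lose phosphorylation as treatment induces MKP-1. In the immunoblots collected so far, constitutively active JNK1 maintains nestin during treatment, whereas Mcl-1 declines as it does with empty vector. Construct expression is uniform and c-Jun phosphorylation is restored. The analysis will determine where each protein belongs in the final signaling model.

We will first knock down JNK1 and JNK2 separately, verify that each knockdown spares the other, and compare nestin and Mcl-1 on the same blots. Our leading hypothesis is that nestin depends on JNK1 and Mcl-1 on JNK2. A double knockdown will test redundancy if neither alone has an effect. The existing rescue cannot exclude JNK control of Mcl-1, because JNK2 stayed inhibited throughout it.

We will then deplete MKP-1 and the glucocorticoid receptor, each in turn, and ask whether dexamethasone suppresses Mcl-1 less strongly. Because MKP-1 also acts on ERK and p38, we will additionally test two distinct pan-JNK inhibitors without dexamethasone.

If these results converge on JNK2, we will describe it as the probable mediator and test whether active JNK2 maintains Mcl-1 during treatment. We will favor a separate pathway if confirmed inhibition of all JNK activity leaves Mcl-1 unchanged, or if supplying both active isoforms fails to preserve it. Pending those outcomes, the text and model will state only that JNK1 was insufficient, with the family's role marked as unresolved.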